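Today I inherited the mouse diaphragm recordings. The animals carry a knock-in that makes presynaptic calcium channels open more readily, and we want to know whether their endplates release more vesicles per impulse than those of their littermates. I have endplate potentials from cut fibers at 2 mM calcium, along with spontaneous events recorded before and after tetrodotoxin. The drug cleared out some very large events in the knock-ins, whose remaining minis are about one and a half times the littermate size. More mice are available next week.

First I need to lower calcium, separately for knock-ins and littermates, until about four stimuli in five release nothing. About nine successes in ten should then be single vesicles, which gives me a trustworthy unit. One shared concentration could leave the knock-ins with hardly any failures, and I will have to find the right levels for mouse by titration.

The existing minis cannot settle this. At hyperexcitable synapses they can remain oversized after tetrodotoxin or calcium removal, probably because vesicles fuse together in time. Dividing by a unit that is half again too big would hide a third of the release. The evidence is indirect and comes from flies, so I must test it here.

With no tetrodotoxin in the bath, I will stimulate well above threshold several hundred times, aiming for about 100 responses at the proper latency. I will plot their amplitudes and read q from the center of the first peak beyond the failures. Averaging the successes would let doubles creep in.

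The failures give m_low = ln(trials/failures), valid only in that saline and only while failures are plentiful. Dividing the mean response, zeros included, by m_low should return roughly q. If it comes out higher, vesicles may not be released independently. I will also reduce calcium another step, expecting more failures, fewer large responses and an unmoved first peak.

For the answer at 2 mM, I will take the mean endplate potential V and compute m = V/[q(1 − V/D)], with D equal to reversal minus resting potential. This is an approximate correction for nonlinear summation. Cut fibers can drift, so I must confirm similar resting potential and input resistance in both salines.

Finally, I will compare q with the minis. A knock-in peak at littermate size points to multivesicular minis, while one that stays high suggests bigger quanta. Wherever a genotype's minis match its own peak, the ordinary ratio will do.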